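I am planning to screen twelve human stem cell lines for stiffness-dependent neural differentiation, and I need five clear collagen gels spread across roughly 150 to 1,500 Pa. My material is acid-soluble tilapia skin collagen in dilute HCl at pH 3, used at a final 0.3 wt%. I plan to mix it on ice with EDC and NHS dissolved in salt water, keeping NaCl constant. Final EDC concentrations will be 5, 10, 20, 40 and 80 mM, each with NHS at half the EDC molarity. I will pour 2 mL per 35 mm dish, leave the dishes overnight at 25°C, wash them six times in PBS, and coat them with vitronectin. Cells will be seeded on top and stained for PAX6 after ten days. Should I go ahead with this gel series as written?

The series assumes that more EDC gives a stiffer gel, so I want to see whether anything could break that relationship.

Tilapia collagen denatures at a lower temperature than mammalian collagen, but 25°C should preserve the helix, and crosslinking should stabilize it for culture. Six thorough washes should remove soluble reagents. Acid suppresses fibril formation, which favors clarity, and constant NaCl removes one source of variation.

The chemistry is less reassuring. EDC and NHS activate carboxyl groups, but a crosslink forms only when an unprotonated amine attacks, and those are scarce near pH 3. Meanwhile, EDC is lost to hydrolysis and side reactions. The mixture is essentially unbuffered, so its pH could also shift with dose.

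How much reagent is there per site? At 3 g/L and roughly 100 g per mole of residues, I get 3/100 = 0.03 M residues. About 3% carry amines and 12% carboxyls, giving 30 × 0.03 = 0.9 mM and 30 × 0.12 = 3.6 mM. Even the lowest EDC dose exceeds both. Inefficient coupling might preserve a rising response, but nothing stated guarantees it.

At higher doses, stiffness could plateau or even fall. Extensive carboxyl modification changes collagen's charge and solubility, and rapid reaction could spend amines within molecules or local clusters instead of connecting the network. That could give softer or cloudier gels. Because NHS rises alongside EDC, reaching 80/2 = 40 mM, I couldn't tell which reagent was responsible. The PAX6 results might then be plotted against a stiffness order that is wrong.

So I would not go ahead as written. I would first run a cell-free pilot crossing the five EDC levels with NHS ratios of 0.1, 0.25 and 0.5, measuring modulus and clarity after washing, coating and equilibration in medium at 37°C. I would then choose five recipes by measured stiffness and confirm that they hold it for ten days. I'm fairly confident the original series would miss an orderly tenfold spread, though unsure whether it would flatten or reverse.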